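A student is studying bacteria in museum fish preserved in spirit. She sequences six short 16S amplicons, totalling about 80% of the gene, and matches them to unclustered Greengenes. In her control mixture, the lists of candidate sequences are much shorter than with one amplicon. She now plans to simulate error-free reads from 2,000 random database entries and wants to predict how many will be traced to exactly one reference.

Plan on about 800, or 40%, and confirm that rate by counting for the actual primers.

**1. Why is the expected share so far below 80%?**

An entry loses uniqueness if even one other entry matches all its sequenced bases, and unclustered databases abound in near copies. Six regions only about double the one fifth achievable with V4. These guides come from one panel and database, and clustered references should score higher.

**2. How can she count it?**

She sets rules for duplicates and ambiguous bases, then runs in silico PCR on the full database, permitting about two mismatches per primer. She keeps the read bases without primers and groups entries matching everywhere, with non-amplification as a distinct state. If p is the fraction that amplify and sit alone, her expected yield is 2,000p.

**3. Do her shorter candidate lists show that most entries are now unique?**

They do not. Effective candidate number is exp(−Σ q ln q), with q the normalised candidate frequencies. It can fall a hundredfold and remain well above one, so she should report unresolved groups.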